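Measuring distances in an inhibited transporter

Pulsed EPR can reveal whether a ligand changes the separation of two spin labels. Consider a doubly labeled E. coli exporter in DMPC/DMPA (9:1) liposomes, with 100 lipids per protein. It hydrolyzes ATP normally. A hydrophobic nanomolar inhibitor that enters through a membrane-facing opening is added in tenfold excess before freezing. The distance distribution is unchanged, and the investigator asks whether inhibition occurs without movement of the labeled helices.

The sample may never have been inhibited. Lipids that keep a protein active can still mask a compound that arrives through the bilayer, possibly because it penetrates them poorly. The dose needed in DMPC/DMPA can be about thirty times that in POPE/POPG, meaning hundreds of molecules per protein instead of about ten. Assume near-normal activity until you have checked as follows.

1. Make parallel reconstitutions in the original lipids and in POPE/POPG (4:1), which approximates the E. coli inner membrane. Give both the same lipid-to-protein ratio. This comparison matters most.

2. Measure activity from equimolar inhibitor to at least a 300-fold excess, since a series ending at 100-fold may miss the response. Preincubate uniformly, initially for an hour at room temperature, and scale each series to its own solvent control.

3. Find the maximum inhibitor mole fraction in the membrane, R/(R + L), where R and L count inhibitor and lipid molecules per protein. Here, tenfold gives 9% and 300-fold gives 75%. Such heavy loading may cause aggregation or disrupt the bilayer, so favor changing lipids.

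4. If potency differs, hydrate protein-free vesicles with heavy water, including about one drug per five lipids. Collect proton magic-angle-spinning NOESY spectra with 50 to 400 ms mixing. Weaker cross peaks between drug and acyl chains support poorer penetration, though mobility also influences them.

5. Repeat the distance measurement in the mixture that allows low-dose inhibition, at the verified ratio. Confirm that basal activity and the protein's spectral features survive the switch. Acquire a fresh drug-free reference, because lipids alone can alter signals. Matching spectra do not establish matching drug sensitivity.

The thirtyfold figure is a thinly supported guide to effective dose, and is not an IC50 ratio. Whether headgroups, chain length or saturation is responsible is unknown. Do not extend it to detergent samples or to inhibitors that bind from water.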